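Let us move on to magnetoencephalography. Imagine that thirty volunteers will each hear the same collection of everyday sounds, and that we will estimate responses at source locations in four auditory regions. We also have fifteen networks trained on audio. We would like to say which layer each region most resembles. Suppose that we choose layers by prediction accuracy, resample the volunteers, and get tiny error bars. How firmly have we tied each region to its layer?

Those error bars describe sampling noise. They cannot show what another definition of resemblance would have chosen. In time-averaged fMRI of human auditory cortex, group-averaged layer choices, taken across networks and regions, replicate closely between groups hearing the same sounds. That holds for regression and for representational similarity analysis, or RSA. Yet the two methods agree only weakly with each other, and extra volunteers cannot remove a systematic difference.

So assign layers twice in every volunteer, using one response per sound at each source. First, predict each source from each layer's time-averaged activations with cross-validated ridge regression. Pick the layer with the highest noise-corrected explained variance, and take the median over the region's sources. Second, for RSA, z-score the units and sources, and compute one minus the Pearson correlation between patterns for every pair of sounds. Pick the layer whose dissimilarities have the highest Spearman correlation with the region's. Put each choice on a depth scale from 0 to 1, and average over volunteers.

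We now have sixty network-region pairs. Split the volunteers in half and correlate the halves' depths across those pairs, once per metric. Those are your reliabilities. Next, correlate the depths between metrics. If that agreement falls well below both reliabilities, your assignments depend on the method. Finally, test regional depth differences under each metric separately, paired within network. In fMRI, for trained networks that beat a standard spectrotemporal filter model, what survives is that non-primary regions match deeper layers than primary cortex.

Is this sure to work? You can rely on it as a practical way to expose disagreement between these two metrics, but it won't tell you which is right. And the size of the disagreement in magnetoencephalography isn't established, so we have to measure it in our own recordings. We will run both, and build our conclusion on whatever ordering they share.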